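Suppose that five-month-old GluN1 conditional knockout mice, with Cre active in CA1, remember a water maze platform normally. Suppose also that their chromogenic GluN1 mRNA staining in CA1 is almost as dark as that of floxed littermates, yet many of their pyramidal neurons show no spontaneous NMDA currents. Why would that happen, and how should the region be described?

**1. Are these observations compatible?**

Yes. In adult CA1 of one line, with one probe, near-normal staining and normal memory accompany undetectable spontaneous NMDA currents in around half the pyramidal cells. Neither staining nor behavior establishes that each cell has working receptors.

**2. What causes the mismatch?**

The cause is unsettled. Deletion might be mosaic, with stained cells concealing their neighbors. Small currents might instead escape detection, or loss might advance between staining and recording. Counting negative cells does not distinguish these explanations.

**3. What should be done before describing CA1?**

Score cells blind in several five-month-old mutants and floxed littermates, a recommended approach still awaiting comparison with an independent cellular measure of deletion. In magnesium-free solution, positive cells keep slow, D-AP5-sensitive events under NBQX, while negative cells fall silent. Before adding D-AP5, evoke responses in negatives and controls, with and without NBQX. An AMPA response lacking the controls' NMDA component supports loss, whereas a clear NMDA component reveals missed receptors. With positive controls and many negative mutant cells, report the fraction and its confidence interval, and withhold the word "spared."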